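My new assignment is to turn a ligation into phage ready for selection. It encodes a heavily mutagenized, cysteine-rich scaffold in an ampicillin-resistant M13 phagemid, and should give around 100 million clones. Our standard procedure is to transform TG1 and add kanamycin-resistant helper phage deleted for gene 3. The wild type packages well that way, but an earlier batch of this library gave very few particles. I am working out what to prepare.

Repeating the superinfection would probably repeat the shortfall, and a bigger flask will hardly make up several logs. Particles encoding harmful variants may be reentering the producers through F pili. The evidence for that cause is thin, but I can try an F-negative producer at small scale and compare titers.

The key thing to prepare is therefore electrocompetent DH5alpha already transformed with the helper genome. My ligation still goes into TG1 for its efficiency, but I will grow it without helper, harvest the plasmids and electroporate those into the prepared DH5alpha.

Can I preserve the diversity? For equally common clones, retention is 1 − exp(−transformants/clones), so 300 million transformants keep about 95%. I will count them on dilution plates and pool electroporations as needed.

Following recovery, production runs overnight at 32°C without baffles, under 50 µg/mL ampicillin and 70 µg/mL kanamycin. I also need fresh TG1 for titering and for taking up selected phage. After every selection, I will extract their plasmids and go back to DH5alpha for packaging.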